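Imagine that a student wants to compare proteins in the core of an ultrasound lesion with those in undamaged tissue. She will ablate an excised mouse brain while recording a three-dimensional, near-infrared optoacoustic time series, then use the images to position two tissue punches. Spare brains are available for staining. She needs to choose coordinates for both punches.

1. Why not punch where the signal gains most, as usual? That may sample the surroundings, because at 780 nm the core brightens and then fades during sonication.

2. How should she place the punches? She should fit exponential heating curves to focus-shaped shell averages until switch-off and sample the centre of those with interrupted rises. The control belongs well outside, since this rough boundary often underestimates damage.

3. What must she confirm first? Results vary by lab, so she should ablate and stain spares, proceeding only if downturns match lesions at her wavelength.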